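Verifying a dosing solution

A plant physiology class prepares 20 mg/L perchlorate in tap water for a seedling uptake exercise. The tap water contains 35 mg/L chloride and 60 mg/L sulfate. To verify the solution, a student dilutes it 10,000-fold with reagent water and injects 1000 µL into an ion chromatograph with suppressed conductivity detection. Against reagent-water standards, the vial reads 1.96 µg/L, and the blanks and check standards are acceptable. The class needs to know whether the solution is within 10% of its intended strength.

Multiply the reading by the dilution factor: 1.96 µg/L × 10,000 gives 19.6 mg/L, which is acceptable.

Large injections of undiluted tap water can understate perchlorate near 1 µg/L by 30–50%, because it elutes on the tail of the abundant anions. Here, dilution has reduced chloride and sulfate to a few micrograms per litre. That cause is absent, so reagent-water calibration is appropriate without correction or cleanup.

Laboratories differ on the size of the effect, so anyone analysing undiluted water should check recovery with a low spike.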